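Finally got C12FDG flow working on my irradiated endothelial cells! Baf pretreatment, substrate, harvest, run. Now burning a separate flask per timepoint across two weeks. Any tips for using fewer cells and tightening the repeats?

Move to 12-well plates and stagger the irradiations so that all timepoints are stained and run on the same day. That saves cells and removes day-to-day staining variation, often the biggest source of scatter.

1. Seed about 30,000 to 40,000 cells per well, with two wells per timepoint. Aim for 5,000 live single-cell events, which is plenty for a median. If recovery is good, try 24-well plates at half that.

2. Count backwards from harvest, irradiating separate plates at, say, 14, 10, 7 and 3 days before. Thaw matched vials from one bank so the later plates aren't several passages older.

3. Seed unirradiated controls two or three days before harvest to reach about 70% confluence. Crowding raises β-gal activity by itself. Feed every plate on the same schedule, including the day before staining.

4. Keep your working concentrations, typically 100 nM bafilomycin for an hour followed by 33 µM C12FDG for one to two hours. Use single-use aliquots and one master mix, at 0.5 mL per well, and offset the plates so each gets the same incubation.

5. Harvest straight into a deep-well plate or low-bind tubes, spin once and resuspend in 150 to 200 µL of cold buffer with a viability dye. Washes are where small samples disappear. Keep them dark on ice and run within an hour, because the product leaks out.

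6. Include a no-substrate well at each timepoint, since irradiated cells grow larger and more autofluorescent. Subtract its median, then report fold change over the unirradiated control. Keep the scatter gate wide enough for the big cells.

If irradiator access rules out staggering, irradiate once and harvest a plate per timepoint, using fixed cytometer settings, calibration beads and a fresh control each time. If cells are still limiting, image C12FDG with Hoechst in 96-well plates, after checking it against flow once.

Either way, three independent irradiations will do more for your confidence than extra technical wells.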